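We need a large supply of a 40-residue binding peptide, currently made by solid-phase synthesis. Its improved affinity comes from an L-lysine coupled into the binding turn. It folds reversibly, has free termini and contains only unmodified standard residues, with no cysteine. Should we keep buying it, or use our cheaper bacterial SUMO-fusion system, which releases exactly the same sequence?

Best answer: Moving a chemical hit into cells is risky when the chemistry supplies something translation cannot. A gain from adding cysteamine to dehydroalanine, for example, can vanish when lysine is encoded instead, possibly because the adduct includes a D epimer or has an altered loop.

For that to happen, the two products must differ. Your hit already contains real L-lysine, with no mimic to replace and no step that erases its stereocenter. Expression gives the same residues, configuration and ends, and a reversibly folding peptide keeps no memory of its manufacture.

Use the bacterial system. Express the fusion, cleave it and purify the peptide with your routine identity and purity checks.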